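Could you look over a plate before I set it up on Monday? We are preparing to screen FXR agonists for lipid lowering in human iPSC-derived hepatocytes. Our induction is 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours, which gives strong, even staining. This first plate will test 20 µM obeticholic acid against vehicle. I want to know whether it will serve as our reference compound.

The standard design adds the drug to the strongest induction mixture, and its weakness appears when the drug is a chemical chaperone used to test ER stress dependence. Heavy palmitate can hide TUDCA rescue entirely. Your compound, however, is an FXR agonist that remains effective in this mixture, and you are asking only whether it lowers lipid. Keep your induction as it is.

Give obeticholic acid or matched vehicle 24 hours before the cocktail. Include albumin-carrier wells with and without the drug, and run everything at least in triplicate. After the 18-hour induction, stain droplets and nuclei, image all wells with identical settings, and compare lipid per cell. Check nuclear counts so that toxicity does not pass for benefit.

Expect a large reduction, probably more than half, although the size may differ in your donor line. If the separation holds in independent differentiations, put this control on every screening plate and proceed.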